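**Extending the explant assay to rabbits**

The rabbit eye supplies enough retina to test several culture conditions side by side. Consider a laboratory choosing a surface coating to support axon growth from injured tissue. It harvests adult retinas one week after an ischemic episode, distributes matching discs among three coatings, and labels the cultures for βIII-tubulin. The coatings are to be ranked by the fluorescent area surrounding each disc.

Ranking by area may select the surface on which glia spread best. Ischemia promotes the outward migration of Müller cells and astrocytes, and a subset expresses βIII-tubulin. A coating can thus score well without supporting a single additional axon.

Score the two kinds of outgrowth independently:

1. Label βIII-tubulin, the glial protein GFAP, and nuclei, then image each disc's entire rim.
2. With the coating concealed, count thin, continuous, tubulin-positive, GFAP-negative fibers passing a boundary 200 µm from the disc. Appearance is insufficient, because glial processes can be elongated and show no nucleus.
3. Inspect overlaps in confocal slices. Axons often follow glia, so blanket removal of GFAP pixels undercounts them.
4. Calculate glial migration as GFAP-positive area outside the disc divided by disc area.
5. Average roughly five to eight attached discs per coating for each retina, and rank the coatings by axon count.

Evidence for this effect is limited and comes from rats. Establish its size in rabbits by checking how much tubulin signal belongs to glia on each coating.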